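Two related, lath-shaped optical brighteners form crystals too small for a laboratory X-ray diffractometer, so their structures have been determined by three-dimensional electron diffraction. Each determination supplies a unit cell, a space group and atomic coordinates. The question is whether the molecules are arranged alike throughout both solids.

Diffraction, whether of electrons or X-rays, yields a periodic model. Imagine reorienting every second molecule in a copy of that model. The untouched half still repeats in three dimensions, so XPac can report a shared 3-D construct. Hence periodic agreement is insufficient unless it includes every molecule.

A finite overlay in Mercury would expose those altered neighbours. But now imagine keeping each double layer intact and sliding it across the next. Any cluster confined to one double layer remains unchanged, and with laths the default 15 molecules can be so confined. Hence the cluster must cross that boundary.

The procedure follows from these two conditions. Run XPac on corresponding core atoms and confirm that its 3-D construct skips nothing. Then overlay 20 to 30 molecules in Mercury, allowing molecular differences, with tolerances of 20% and 20°. The argument fixes no exact size, so view the cluster and extend it until it leaves the double layer. Because deviation scores cover only matched molecules, count the matches. Conclude isostructurality only when both comparisons are complete.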